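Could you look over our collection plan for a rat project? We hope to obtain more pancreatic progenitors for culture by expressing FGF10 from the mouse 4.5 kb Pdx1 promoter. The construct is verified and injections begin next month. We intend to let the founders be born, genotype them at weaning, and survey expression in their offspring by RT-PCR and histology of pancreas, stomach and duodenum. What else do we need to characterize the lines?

Add a prenatal collection of founders, and take every lung lobe from each one.

In mice, this promoter and cargo can be expected to malform the lung in around half of founders, with death near birth. The lung bud briefly expresses a little Pdx1, and FGF10 seems to hold those cells in their early state, making them a lasting source of growth factor. If rats behave similarly, genotyping at weaning would show you only the survivors, and your tissue list would miss the reason.

Start with wild-type rats. List the foregut derivatives likely to respond to FGF10, using FGFR2b expression and mouse knockout phenotypes, and stain them for PDX1 with long exposures. Choose bud stages by morphology, because rats reach them later than mice. Absence near term does not clear an organ.

Next, collect founders at about E20, keeping lung and any other candidates with your three digestive tissues. Photograph the lungs, looking for oversized lobes and widely spaced terminal branches. Give the left lung and each of the four right lobes its own label, and split each between RNA and sections. One lobe may be affected alone, so do not rely on a representative piece.

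Run transgene-specific RT-PCR with controls lacking reverse transcriptase. Follow with in situ hybridization at several depths, since the producing cells may form small clusters and the protein spreads beyond them. Co-stain for FGF10 and retained PDX1. Use nontransgenic littermates as negatives, because healthy-looking transgenic lobes may have had earlier exposure.

Aim for at least five independent founders. The chance of seeing an effect at least once is 1 − (1 − p)^n, or about 97% with n = 5 founders and frequency p = 0.5. Repeated lung involvement points to the construct.

The mouse frequency is rough and may not transfer to rats. Missing repressor elements in the fragment could also play a part. This collection will show whether breeding lines is realistic.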